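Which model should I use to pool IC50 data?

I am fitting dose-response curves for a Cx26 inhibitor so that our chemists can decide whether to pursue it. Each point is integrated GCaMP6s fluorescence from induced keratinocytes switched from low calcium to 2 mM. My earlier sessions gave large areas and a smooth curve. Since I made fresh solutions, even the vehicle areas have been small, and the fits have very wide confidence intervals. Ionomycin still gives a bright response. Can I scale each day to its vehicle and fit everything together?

Each of your areas is built from two cellular events. A short spike within 20 seconds probably marks calcium entering before the hemichannels close. A much broader wave, peaking after 2–3 minutes, contributes most of the integral and may represent release from internal stores. That wave depends on the preceding incubation: it can be present at 60 µM Ca2+ and absent at 20 µM, even though low calcium opens the channels.

Your fresh solution may have crossed that boundary. Scaling to vehicle would then stretch a small, noisy spike to 100% and pool it with a different kind of response. Work through the following before fitting.

1. Plot the vehicle time courses for every session. Set aside sessions whose controls lack the wave.
2. Check both solutions. Aim for 60 µM initially and 2 mM finally, since the wave also fails below a final level of roughly 0.5 mM.
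3. The evidence for a particular starting threshold is limited, so test a few levels around 60 µM with and without 100 µM flufenamic acid. Fix the one with the best separation.
4. Repeat the dose series on single-use confluent cultures induced for about 24 hours, including uninduced and blocked controls. Equilibrate for 15 minutes at room temperature, then record every second through a 20-second baseline and ten minutes of high calcium.
5. Apply about 0.4 µM ionomycin, whose peak should stand well above the others. Calculate mean (F − F0) / (peak ionomycin F − F0), with F0 as baseline, and integrate from calcium addition to just before ionomycin.
6. Fit area = bottom + (top − bottom) / (1 + (dose / IC50)^h), where h is the slope coefficient.

Give the chemists an apparent IC50, because area may track channel activity nonlinearly. Doses that drive traces below baseline need a dye uptake cross-check.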